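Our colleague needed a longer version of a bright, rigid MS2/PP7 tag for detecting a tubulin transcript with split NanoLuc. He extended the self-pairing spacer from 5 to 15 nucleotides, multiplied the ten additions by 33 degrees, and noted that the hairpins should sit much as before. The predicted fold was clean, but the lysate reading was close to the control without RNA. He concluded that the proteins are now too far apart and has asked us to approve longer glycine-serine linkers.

He should try lengthening the RNA further. His ten nucleotides form five base pairs, and 33 degrees applies to each pair, so he turned one hairpin about 165 degrees. Flexible linkers are unlikely to repair a half turn. Adding about 20 nucleotides to the original should nearly restore its orientation and recover part of the light, with some lost to distance. Because this reasoning rests on one scaffold family, he should test additions from 0 to 24 nucleotides at matched RNA amounts. A rebound would show that distance alone cannot explain the failure.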